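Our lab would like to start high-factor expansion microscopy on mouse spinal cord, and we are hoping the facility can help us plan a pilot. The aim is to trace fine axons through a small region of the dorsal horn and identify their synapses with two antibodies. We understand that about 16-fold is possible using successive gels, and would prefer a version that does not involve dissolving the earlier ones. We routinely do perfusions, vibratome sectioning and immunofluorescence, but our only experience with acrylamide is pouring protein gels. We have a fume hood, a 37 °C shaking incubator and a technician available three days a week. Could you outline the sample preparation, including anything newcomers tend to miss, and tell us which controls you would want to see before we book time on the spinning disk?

I'd follow the expansion revealing protocol, which reaches 15 to 20x without dissolving gels. Allow six weeks, practising on blanks.

1. Label axons sparsely with GFP, perfuse and anchor with the protocol's formaldehyde/acrylamide solutions, and cut 50 µm sections.
2. Gel, denature in SDS at 95 °C for an hour, and expand.
3. Trim to dorsal horn, re-embed in neutral gel, then cast the final swelling gel. Before each, quench leftover vinyl groups, which can bond the gels together: 0.2% each APS and TEMED in water, 2.5 hours at 37 °C, then two 30-minute water washes.
4. Stain for GFP, Bassoon and Homer1 (excitatory synapses), then expand in water.

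Handle the neurotoxic monomers in the hood. You'll also need a heat block, an oven, nitrogen to exclude oxygen, and a long-working-distance water objective, since sections become 0.8 mm thick.

Before booking, I'd want antibodies validated in single-round gels, no-primary controls, and matched before-and-after images showing expansion factor, distortion and axon continuity. Include an unquenched neighbouring section, since quenching's benefit varies by recipe.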